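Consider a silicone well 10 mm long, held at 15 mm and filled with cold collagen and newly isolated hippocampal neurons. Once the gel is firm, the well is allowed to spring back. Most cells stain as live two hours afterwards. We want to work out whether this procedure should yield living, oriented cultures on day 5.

Recoil shortens the contents by (15 − 10)/15, or one third, whenever it happens. What changes with time is the material being shortened. Connected fibrils buckle and probably load the cells, so even rounded neurons can pass an early stain and mostly die by day 3. Short, separate fibrils apparently just rotate, giving alignment without that loss. Timing therefore outweighs strain. Release as fibrils first appear, after about five minutes at room temperature, and then set at 37 °C. The mechanism is inferred, so verify day 3 survival against unstretched gels.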